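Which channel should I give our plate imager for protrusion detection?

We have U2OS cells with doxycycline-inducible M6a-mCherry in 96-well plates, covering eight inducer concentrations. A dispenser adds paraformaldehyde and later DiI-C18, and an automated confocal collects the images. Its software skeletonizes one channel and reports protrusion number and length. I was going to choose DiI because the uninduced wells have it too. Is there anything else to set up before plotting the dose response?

Your software builds each skeleton by following fluorescence until the signal disappears, so it measures only the labeled stretch. M6a produces narrow tubules that DiI can fill incompletely. As induction rises, more protrusions may be clipped or missed, flattening your curve despite perfectly uniform dispensing.

Since you need a channel in uninduced wells, try NBD-C6-sphingomyelin, which labels the ends better and pairs with mCherry. Fix for 30–60 minutes in 4% paraformaldehyde, apply 5 µM stain in PBS for 1–3 hours at room temperature, and wash gently without detergent. Include an mCherry-tagged surface protein that does not tubulate. You could also skeletonize mCherry directly against that control.

Support for the dye choice is only qualitative. Trace some cells independently in both colors, and require NBD counts and matched lengths to agree with mCherry within retracing error.

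Before running whole plates, image mCherry in induced and tagged control wells alive and again after fixation. Fixation losses disappear from both colors together. If number or length declines, run the assay live.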